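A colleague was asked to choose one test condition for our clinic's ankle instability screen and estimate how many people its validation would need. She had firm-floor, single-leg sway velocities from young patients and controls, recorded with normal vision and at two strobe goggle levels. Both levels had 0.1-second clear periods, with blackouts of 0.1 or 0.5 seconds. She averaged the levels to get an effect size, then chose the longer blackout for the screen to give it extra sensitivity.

The recruitment estimate should wait, because the chosen condition may barely distinguish the groups. Her choice assumes that longer blackouts are a stronger dose of one stimulus. Yet occlusion, opaque / (clear + opaque), rises from 50% to 83%, while frequency, 1 / (clear + opaque), drops from 5 to about 1.7 Hz.

Healthy sway usually changes little across that range. Patients may sway most at the faster setting, in which case her averaged effect size overstates what the slower one can detect, and the validation will be underpowered.

She should express each velocity as a percent change from that person's baseline, keep the settings as separate categories, and test the group-by-setting interaction two-sided before any pooling. Total or mediolateral velocity should be chosen beforehand. She can then select the setting that separates the groups better and calculate recruitment from a conservative estimate of its own effect size.

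Evidence for the faster setting's advantage is thin, and practice could mimic it. If her settings always ran in the same order, she should confirm the choice in a counterbalanced pilot.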